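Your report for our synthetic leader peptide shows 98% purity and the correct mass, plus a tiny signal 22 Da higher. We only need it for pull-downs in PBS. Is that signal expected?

Yes, a small signal 22 Da higher is expected, and the peptide is fine for your pull-downs. It is almost certainly the sodium adduct, in which a sodium ion replaces a proton and adds 21.98 Da. These form during ionization from traces of sodium in glassware and solvents, especially with acidic peptides, as many leaders are. The gap appears as about 11 m/z units on a doubly charged ion.

The peptide itself is unchanged, and PBS contains far more sodium than caused that signal. With the correct mass and 98% purity, you don't need further purification or analysis.

Let the vial reach room temperature before opening, spin it briefly, and make a stock of around 1 mM in water or PBS. If it dissolves poorly, use a little DMSO first and keep that at about 1% or less in the assay, though DMF is better if there is a free cysteine. Freeze single-use aliquots, and remember that counterions and water contribute to the powder's weight, so the true concentration will be somewhat lower than you calculate. Include a beads-only control in the first pull-down to show what binds nonspecifically.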